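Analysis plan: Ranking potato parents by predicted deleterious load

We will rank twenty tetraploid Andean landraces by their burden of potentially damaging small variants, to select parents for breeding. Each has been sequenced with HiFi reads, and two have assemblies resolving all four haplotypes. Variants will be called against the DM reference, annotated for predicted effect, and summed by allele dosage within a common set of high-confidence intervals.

Ranking will follow validation in the two assembled landraces. Reads from sequence absent in DM can map with high confidence inside our intervals, making structurally divergent parents appear more burdened. This may cost more accuracy than tetraploid dosage uncertainty.

Minimap2 will be the primary aligner. Winnowmap2 equals it in humans, but is expected to give lower F1 in such plants. We will evaluate both, because evidence is sparse and minimap2-based truth could tilt the outcome.

Truth variants will come from asm20 haplotype alignments, restricted to regions one-to-one in all four. HaplotypeCaller will use ploidy 4, with minimum quality by depth of 2, or 5 for single-base indels. Precision, recall and F1 will be scored separately for detection and dosage.

We will then process simulated reads at 10-fold and 30-fold depth, before and after retaining those drawn more than half from one-to-one regions. If this rescues precision and abolishes its decline with depth, we will trial a closer reference or pangenome, and verify the improvement before ranking parents.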